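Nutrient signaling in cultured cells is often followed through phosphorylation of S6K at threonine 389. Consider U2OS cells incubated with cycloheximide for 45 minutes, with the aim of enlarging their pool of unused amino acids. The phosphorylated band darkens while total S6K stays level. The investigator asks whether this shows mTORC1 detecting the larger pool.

The blot cannot establish that, because arresting translation may also release a brake. NPRL2, a component of the mTORC1 repressor GATOR1, continues to be degraded without being replaced. Its half-life is around a quarter of an hour when tagged and overexpressed, though endogenous turnover is uncertain.

A sound test supplies the nutrients themselves. Deprive cells of amino acids for 50 minutes, return the full mixture for 10 minutes, and compare phosphorylated over total S6K against mock-treated starved cells. Where translation arrest is essential, follow NPRL2 throughout the exposure.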